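Does a weakness seen in the laboratory persist outside it?

Some wheat resists the fungal disease bunt outdoors, yet fails after artificial chilling and greenhouse growth. Prolonged cold probably weakens its defences, and useful resistance genes get discarded.

Targocil, which blocks export of a wall polymer, stops *Staphylococcus aureus* growing in broth. In serum, far higher doses can fail to stop that polymer accumulating, for unknown reasons.

Both artificial settings make the organism look too vulnerable.

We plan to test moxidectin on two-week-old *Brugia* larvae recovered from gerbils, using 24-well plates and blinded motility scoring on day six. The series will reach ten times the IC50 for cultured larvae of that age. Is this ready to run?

Not yet, because its range assumes that rearing leaves sensitivity unchanged.

| Case | Artificial reference | Real setting |
|---|---|---|
| Wheat | Greenhouse | Field |
| Bacterium | Broth | Serum |
| Worm | Culture | Gerbil |

Every dose could prove too low, wasting the larvae. For *Brugia* this is a suspicion, but limited heartworm evidence supports it: host-reared fourth-stage larvae need roughly 50–65 µM moxidectin for half to stop moving, against 0.3 µM for cultured ones, probably because culture stunts them.

Extend the series to 300–1,000 times the cultured IC50, as solubility in complete medium allows, and match the vehicle control to the highest solvent level. Run cultured *Brugia* alongside to measure this species' own shift.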